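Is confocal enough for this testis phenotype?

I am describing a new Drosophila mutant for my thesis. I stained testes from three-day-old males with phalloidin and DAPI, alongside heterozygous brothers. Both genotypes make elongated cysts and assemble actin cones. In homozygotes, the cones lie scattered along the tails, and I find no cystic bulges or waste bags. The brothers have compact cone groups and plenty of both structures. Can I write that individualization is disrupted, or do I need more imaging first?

Yes, you can write that from the images you have.

Phalloidin misleads when it looks fine and someone concludes that individualization succeeded. Orderly cones can move down a cyst without enclosing the spermatids or clearing their cytoplasm, while successful cysts nearby keep the male fertile. A claim of normality therefore needs electron microscopy of mature cysts.

Your homozygotes have scattered cones and lack bulges and waste bags. Those are the standard signs of disruption, and the brothers show that your dissection and staining preserve the structures. The stain's tendency to miss defects does not undermine one it has plainly revealed.

Go ahead with the ordinary analysis. Count intact and scattered cone groups, bulges and waste bags in several males of each genotype, report the values per male, and show representative images. You could write, "Homozygotes show disrupted individualization, with scattered actin cones and no detectable bulges or waste bags." Leave open whether the gene acts directly, since an earlier developmental fault can produce the same appearance.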